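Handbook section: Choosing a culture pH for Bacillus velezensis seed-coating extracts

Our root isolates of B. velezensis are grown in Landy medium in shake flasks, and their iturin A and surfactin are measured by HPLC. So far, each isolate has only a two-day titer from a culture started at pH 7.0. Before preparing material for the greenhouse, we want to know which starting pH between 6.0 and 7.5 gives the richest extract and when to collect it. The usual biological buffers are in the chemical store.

1. Buffer the whole series with 100 mM MOPS alone, which is 20.9 g/L of the free acid. Matching buffers to pKa would put MES in the acidic flasks, but 100 mM MES can lower lipopeptide titers severalfold in B. subtilis. A good pH could then look poor, and a blend could depress every flask. Slightly more drift is the smaller risk.

2. Adjust the complete medium to pH 6.0, 6.5, 7.0 or 7.5 at growth temperature, because buffer pH shifts on warming, and filter-sterilize it. Include unbuffered flasks as a reference, expecting them to swing by up to three units.

3. Mark the weakly buffered conditions. Capacity is 2.303 × C × f × (1 − f), where C is the buffer concentration and f = 1/(1 + 10^(pKa − pH)). With a pKa of 7.2, the four media provide about 13, 32, 55 and 51 mM per pH unit. Holding pH 6.0 therefore calls for a reactor with automatic titration.

4. Compare any other buffer with MOPS at one starting pH before using it. The evidence against MES is narrow, could reflect a contaminant, and may not carry over to B. velezensis. If titers differ, grow pH-controlled cultures with and without that buffer to distinguish inhibition from drift.

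5. Record pH, biomass, iturin A and surfactin about every 12 hours for at least 72 hours, and longer if titers are rising. Surfactin can accumulate mostly after day two, while mycosubtilin, a relative of iturin A, can peak and decline. A single harvest could miss either pattern.

6. Select pH and harvest time as a pair, using titer, product per gram of dry biomass per hour, and the ratio of the products. Read the pH curves first, since cultures move away from where they started. If buffered flasks grow normally but yield less than unbuffered ones, investigate the buffer.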